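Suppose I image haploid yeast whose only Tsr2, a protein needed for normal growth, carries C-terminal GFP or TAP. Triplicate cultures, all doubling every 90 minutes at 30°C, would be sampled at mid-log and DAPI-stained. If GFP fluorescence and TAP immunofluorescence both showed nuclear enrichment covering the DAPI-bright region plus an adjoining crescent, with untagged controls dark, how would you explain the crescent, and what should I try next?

In budding yeast, the DAPI-bright region marks the bulk of the chromatin rather than the whole nucleus. The nucleolus sits against it as a crescent, occupying roughly a quarter to a third of the nuclear volume, and stains weakly because it contains comparatively little DNA. A protein present in both nucleoplasm and nucleolus would give just the pattern you describe, which also suits Tsr2's role in handling the ribosomal protein Rps26 during small-subunit assembly.

It is fair to ask whether the tags disable the protein, since Tsr2 is only about 24 kDa and GFP and TAP are each of similar size. However, the tagged protein is the only copy in these haploids, and losing its function would slow growth. A 90-minute doubling time at 30°C is essentially wild type, so both fusions must be doing the job adequately. A subtle defect could escape that test, but two unrelated tags would have to misplace much of the protein in the same way while sparing growth, which is unlikely.

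An imaging artefact is also a weak explanation. The dark untagged controls argue against autofluorescence and nonspecific antibody binding, while a channel offset would shift the signal and leave the opposite edge of the DAPI region uncovered. Your signal covers that whole region and extends beyond it with both detection methods.

The crescent is most likely the nucleolus, with functional Tsr2 present there and in the nucleoplasm. Next, image Tsr2-GFP in live cells alongside a nucleolar marker such as Nop56-mCherry, expecting the marker to fill the crescent while Tsr2 extends across both compartments. Take z-stacks and compare the two compartments' intensities, ideally against a nuclear-targeted GFP control, to see whether Tsr2 is concentrated in the nucleolus or simply has access to the entire nucleus.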